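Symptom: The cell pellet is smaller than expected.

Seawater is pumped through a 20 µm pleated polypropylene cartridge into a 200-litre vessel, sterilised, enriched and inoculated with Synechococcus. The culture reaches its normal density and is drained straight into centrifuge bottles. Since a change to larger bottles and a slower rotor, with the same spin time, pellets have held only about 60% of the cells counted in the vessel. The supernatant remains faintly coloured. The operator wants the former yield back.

Spin longer or harder, within the limits of the rotor and bottles. Cells this small settle slowly, and coloured supernatant suggests that many remain suspended. Count that liquid, spin it again, and adopt settings that leave few cells behind.

A fibrous cartridge can cause a similar shortfall when the cell suspension flows through it, because its fibres capture particles well below the stated rating. Here it treats only the water before inoculation. The cultured cells never touch it, so leave it as it is.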